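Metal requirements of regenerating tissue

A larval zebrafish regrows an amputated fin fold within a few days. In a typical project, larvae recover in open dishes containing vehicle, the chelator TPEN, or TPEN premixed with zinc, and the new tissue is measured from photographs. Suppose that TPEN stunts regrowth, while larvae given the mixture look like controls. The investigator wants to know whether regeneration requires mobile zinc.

Data like these arise whenever empty TPEN removes a needed metal and filled TPEN cannot. That metal may be copper. TPEN's log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cells hold Cu(I) tightly, but oxygen converts any that reaches TPEN into Cu(II), trapping it and drawing more across. Zinc leaves TPEN slowly and competes for the site, so premixing prevents copper capture too. The larvae would be rescued whichever metal they needed.

Copper must therefore be tested directly.

1. Pilot the doses for survival and general health, including those of the metal-loaded compounds. Doses from cultured cells may not suit larvae.
2. Treat four groups of siblings together with vehicle, TPEN, PSP-2, or PSP-2 preloaded with equimolar Cu(I). This is the decisive step, because PSP-2 enters cells and binds Cu(I) selectively (log K = 20). Bathocuproine disulfonate stays outside cells and cannot replace it.
3. Give spare dishes to extra doses or zinc-loaded TPEN. The latter shows only whether the chelator must be unoccupied.
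4. If enough tissue can be pooled, establish which metals fell by inductively coupled plasma mass spectrometry.

If PSP-2 stunts regrowth and its copper-loaded form does not, copper is implicated and the TPEN effect cannot be assigned to zinc, although zinc may still contribute. If only TPEN acts, despite confirmed copper depletion by PSP-2, zinc becomes more plausible. Manganese and iron remain candidates, so follow up with zinc imaging or transporter manipulation. If a loaded chelator still stunts the fin, suspect an action unrelated to metal removal.

The role of oxygen is established in buffer, and capture should weaken in hypoxic tissue or where free zinc is high. Assume that it can occur in an aerated dish, and let the metal measurements show how much copper the larvae lose.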